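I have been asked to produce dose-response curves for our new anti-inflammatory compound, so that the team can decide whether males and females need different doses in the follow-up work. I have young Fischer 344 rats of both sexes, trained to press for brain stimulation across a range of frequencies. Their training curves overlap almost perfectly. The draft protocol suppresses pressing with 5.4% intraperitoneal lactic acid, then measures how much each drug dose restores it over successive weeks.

Any dose I recommend will depend on how hard the acid hits, and overlapping training curves tell me nothing about that. Females of this strain need only about a third of the male concentration for a similar fall in maximal rate. One 5.4% injection can nearly stop their pressing and leave it depressed two weeks later, harming them and spoiling every subsequent test. Giving everyone 1.8% would challenge males so mildly that a weak drug could look male-specific. I need to calibrate each sex first.

1. I will fit sigmoid frequency-rate curves for maximal rate (Rmax) and the frequency giving half of it (EF50), requiring both to stay within 15% of their means for five sessions.
2. I will pilot ascending concentrations at 1 ml/kg in a few rats per sex, expecting to end near 1.8% in females and 5.4% in males. No female gets 5.4%.
3. For each session, I will calculate Rmax before injection minus Rmax after, and log EF50 after minus log EF50 before. Positive values mean depression. I need both, since females can slow without shifting EF50.
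4. I will pick concentrations giving similar, partial Rmax losses.
5. Before every retest, I will confirm that the rat has regained its original baseline. Same-day differences would conceal lingering depression.
6. I will counterbalance treatments and include ketoprofen, 3 mg/kg subcutaneously, 30 minutes before acid, which should mainly restore Rmax.
7. I will fit drug dose-response curves separately by sex and label each with its acid concentration.

The team must know that sex and concentration are confounded, and that matched behavior does not prove equal pain or inflammation. The evidence for these concentrations is thin, especially on recovery, and other laboratories' results are mixed. My pilot has to check whether the pattern holds here.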